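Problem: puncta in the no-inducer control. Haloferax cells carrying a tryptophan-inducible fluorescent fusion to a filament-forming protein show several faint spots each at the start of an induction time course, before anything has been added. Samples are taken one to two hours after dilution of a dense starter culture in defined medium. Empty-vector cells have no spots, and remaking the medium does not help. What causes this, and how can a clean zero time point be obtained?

The most likely cause is fusion protein carried over from the dense starter. The tryptophan promoter leaks in stationary phase, and a stable protein accumulates once growth stops diluting it. One to two hours is less than one Haloferax doubling, so these are essentially still starter cells. Because the protein assembles, even a little shows up as several faint puncta, which usually clear within about 12 hours of regrowth. The controls argue against autofluorescence or a bad batch of medium.

For a cleaner zero, grow the protein out before inducing:

- Start from a fresh colony on selective medium without tryptophan, avoiding yeast extract and peptone.
- Keep the culture below about OD600 0.3 to 0.4 for 12 to 18 hours, rediluting into warm medium. Check that the spots have gone, as your fusion or a slow medium may need longer. Several parallel dilutions make it easier to catch the right density.
- At OD600 0.1 to 0.2, take the zero sample and split the culture. Add tryptophan to one half, starting at 0.25 mM or less and moving to 0.5 to 1 mM if you need more signal, and follow the other uninduced. Single, bright, persistent foci are probably aggregates, so reduce or shorten induction if they appear.

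To confirm the cause, image the starter, the two-hour dilution and the log culture at 6, 12 and 18 hours with identical exposure and display settings. Spots that fade with successive doublings indicate carryover. If they persist, there are two other candidates:

- Ongoing leak gives a steady level of faint spots, often because the fusion joins structures made by the native protein. A lower-copy vector or chromosomal integration should reduce it.
- The tag may promote clustering. Express the fluorescent protein alone, which an empty vector does not test, and try the fusion with a strictly monomeric variant.

If a few puncta remain, the experiment is still usable. Report background-subtracted fluorescence per cell and spot intensity against the matched uninduced culture, with one fixed detection threshold, because the share of cells with spots says little about protein amount. Choose imaging settings on an induced sample, since autoscaling makes a negligible signal at time zero look substantial.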